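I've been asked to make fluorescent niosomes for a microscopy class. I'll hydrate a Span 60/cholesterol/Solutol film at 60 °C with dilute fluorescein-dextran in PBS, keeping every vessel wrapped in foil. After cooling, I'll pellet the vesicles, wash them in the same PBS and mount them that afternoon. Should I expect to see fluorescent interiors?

Bleaching during preparation is the obvious worry, but the foil takes care of that.

I pause longer over heating a container while trying to fill it. Where filling depends on a stored difference between inside and outside, warmth can spend that difference early. This is apparently why the same niosomes, given an ammonium sulfate core, take up less doxorubicin at 60 °C than at room temperature.

For that to happen, though, there must be a gradient to lose. I'll have identical solution on both sides throughout the hot step. The dextran is simply enclosed as the membranes form, and warmth helps the Span 60 film hydrate. By the time washing removes the outside dextran, everything will be cool.

So I expect fluorescent interiors, with most of the dextran lost in the washes, as is normal for passive entrapment. I'll hydrate at 60 °C, cool, wash and mount as planned.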